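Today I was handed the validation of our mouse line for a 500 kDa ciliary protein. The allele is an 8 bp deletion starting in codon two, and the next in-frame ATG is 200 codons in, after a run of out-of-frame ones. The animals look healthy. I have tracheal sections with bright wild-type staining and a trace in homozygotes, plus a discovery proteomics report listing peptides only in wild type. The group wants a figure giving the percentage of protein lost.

Most people would start by setting the homozygote to zero, but that gives 100% loss by definition. An allele like this can escape nonsense-mediated decay and leave up to roughly 10% of normal protein. The out-of-frame ATGs don't guarantee a block. Nor does the proteomics settle it, because identifications aren't proportional to abundance, and forcing a ratio from unidentified peaks would give me only a rough upper bound. The 10% comes from one large protein, with downstream initiation only inferred, so ours could leak more or not at all.

Here is what I need to do.

1. I'll measure the mRNA by qRT-PCR. Normal or raised levels keep translation plausible. Ribosome association would add support without telling me the frame.
2. I'll map the epitopes and domains left in the downstream product. Losing 200 codons at 0.11 kDa each removes 22 kDa, which I might never resolve from 500 kDa on a blot.
3. I'll try several antibodies and see whether the trace sits in the expected part of ciliated cells.
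4. I'll arrange an independent null, ideally a whole-gene deletion, then check the locus for rearrangements and confirm that the transcript is absent. The answer depends on this line, so I'll request it today.
5. I'll stain wild type, mutant and null together, adding overexposed views of the normally brightest cells. This is the deciding experiment, since signal in the mutant that the null lacks indicates residual protein.
6. I'll take mean unsaturated intensities for wild type (W), mutant (M) and null (N) and calculate (M − N)/(W − N) as the fraction remaining. If replicates can't distinguish M from N, I can call the trace background.

If the figure is due before the null arrives, I'll subtract only a no-primary control and report the rest as possible residual protein. The legend will say "mutant with strongly reduced expression," and I won't take healthy mice as proof that the protein is dispensable.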